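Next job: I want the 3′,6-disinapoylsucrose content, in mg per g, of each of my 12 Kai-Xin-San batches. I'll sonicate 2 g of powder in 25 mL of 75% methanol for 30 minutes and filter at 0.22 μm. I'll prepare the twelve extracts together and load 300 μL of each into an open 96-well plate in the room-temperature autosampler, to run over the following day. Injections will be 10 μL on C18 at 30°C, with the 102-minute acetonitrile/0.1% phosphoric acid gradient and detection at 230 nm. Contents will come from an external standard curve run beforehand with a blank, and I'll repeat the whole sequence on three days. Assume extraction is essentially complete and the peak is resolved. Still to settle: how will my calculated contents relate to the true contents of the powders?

Twelve runs of 102 minutes take over 20 hours before allowing for re-equilibration, so your last extract waits nearly a day in an open well. Methanol is there to extract, but it is also volatile, and 300 μL has little depth relative to its exposed surface. The solvent leaves while the disinapoylsucrose stays, so each 10 μL injection carries progressively more analyte. Losing just 30 μL raises the result by 11%, and losing 150 μL doubles it. The rate depends on airflow and well shape, but as a rough estimate I would expect tens of percent to go within several hours. Your standards, run beforehand, will not share that history.

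Could losses offset this? As the liquid becomes more aqueous, less soluble constituents may precipitate and carry some analyte down, and sinapoyl esters can hydrolyse or isomerize in light. However, this glycoside is fairly polar, and degradation over one day in a shaded autosampler should be small beside the volume change. Precipitation would mainly add scatter in nearly dry wells.

The filter could also adsorb some analyte, but 75% methanol suppresses hydrophobic binding, and discarding the first millilitre should make that negligible. The phosphoric acid and warm column see samples and standards alike.

Your calculated contents will therefore be too high, increasingly so with injection order. The first batch may be close to true, while later ones could read double or more, and the last may give short or failed injections. Repeating the same order on three days will reproduce the trend and make it look like real batch differences. Use capped vials or a solvent-resistant, pierceable plate seal, protected from light and preferably cooled to about 10°C. Intersperse check standards and inject a second sealed aliquot of the first extract at the end. Agreement within roughly 2% would show that the wait no longer matters.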